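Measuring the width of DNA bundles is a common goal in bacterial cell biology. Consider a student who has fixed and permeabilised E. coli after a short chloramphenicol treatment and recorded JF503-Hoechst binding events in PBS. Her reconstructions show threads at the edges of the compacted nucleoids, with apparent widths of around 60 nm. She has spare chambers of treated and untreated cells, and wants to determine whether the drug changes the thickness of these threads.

The telling detail is the PBS, in which this probe is dimmer than it need be. For roughly Gaussian profiles, observed width² ≈ true width² + (2.355σ)², where widths are measured at half maximum and σ is the localisation precision. With σ near 20 nm, blur accounts for much of a 60 nm thread. Extra frames will not shrink it.

She should therefore image both groups in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after mixing, with 400–800 pM probe and no oxygen scavenger. Thiol looks unnecessary for a probe that blinks by binding, even harmful. Yet this recipe leaves binding times similar and can cut σ by about a third.

The mechanism is unproven, so she should confirm the gain on the same cells, holding settings constant and washing at least three times between buffers. She compares photons per frame, nearest-neighbour precision and event durations before merging, and checks for a steady localisation rate. She then merges consecutive localisations and corrects each group's widths using the precision of its final data.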